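A medium can contain the obvious requirements and still lack support for one particular function. Mouse B cells given antibody-switching stimuli, but briefly deprived of serum, switch normally to IgG1 and poorly to IgE, which is promoted by serum's glucocorticoids. Checking the wrong output would pass the medium as adequate.

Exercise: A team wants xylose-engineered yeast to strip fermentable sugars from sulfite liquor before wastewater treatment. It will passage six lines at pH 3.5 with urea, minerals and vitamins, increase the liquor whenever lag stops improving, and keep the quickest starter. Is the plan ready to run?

Solution: The plan uses a simple medium and monitors just one output, so a shortage affecting another would go unseen. Lag is the team's IgG1, and xylose removal its IgE. Xylose is eaten last, and cultures that stall beforehand, probably from poor nutrition, can evolve tolerance alone. The winner could leave much sugar in the effluent.

The plan needs revising. Unlike the hormone, the missing factor here is unidentified, so use a broad supplement: 10 g/L yeast extract in most lines. Restart at OD600 0.1 or less and confirm xylose removal before transfers. Limited evidence indicates that some such lines then use xylose without extract. Screen isolates from all six in concentrated urea-mineral liquor, placing residual xylose and final biomass ahead of starting speed.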